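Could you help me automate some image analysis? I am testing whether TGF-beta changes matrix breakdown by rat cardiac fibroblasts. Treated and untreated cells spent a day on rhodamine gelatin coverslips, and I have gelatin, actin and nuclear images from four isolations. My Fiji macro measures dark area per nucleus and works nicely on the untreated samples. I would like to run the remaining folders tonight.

Open raw gelatin and actin images from both groups first. TGF-beta can increase contractility, so treated fibroblasts may rip a coating that untreated ones leave intact. Your macro would call that breakdown.

With filenames coded, outline sharp gaps bordered by bright, crumpled gelatin. Remove these and any folds before estimating background and thresholding, then divide dark area by nuclei within the retained regions. Report ripped area and excluded cells separately.

These visual criteria are unvalidated, so check doubtful gaps with a GM6001 repeat. Blocking metalloproteases should suppress digestion while rips persist.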